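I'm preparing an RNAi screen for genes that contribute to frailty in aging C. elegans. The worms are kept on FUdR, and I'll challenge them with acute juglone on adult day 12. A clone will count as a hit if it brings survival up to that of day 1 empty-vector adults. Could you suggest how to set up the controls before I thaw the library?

Day 1 adults are the customary standard for youth, but on juglone they can die before untreated day 12 worms. Even an inactive clone could pass your test. Resistance may peak near day 3, although labs report different early trends, so establish yours first.

Stagger empty-vector cohorts to reach days 1, 3, 5, 8 and 12 together, noting hours since the final molt and using 25 µM FUdR from adulthood. Score hourly on one fresh batch of 240 µM juglone, with three or more biological replicates of twenty per age. Make the best-surviving age your standard.

Run the same ages on 2–4 mM paraquat, scored daily, and at 37°C. Repeat the early juglone and heat groups without FUdR, which can affect survival. A reversal seen only on juglone should be treated as a feature of that assay.

Confirm any reversal before interpreting it. Greater uptake in young worms is untested, and their defenses may still be developing, since peroxide resistance can rise even when feeding is impaired.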